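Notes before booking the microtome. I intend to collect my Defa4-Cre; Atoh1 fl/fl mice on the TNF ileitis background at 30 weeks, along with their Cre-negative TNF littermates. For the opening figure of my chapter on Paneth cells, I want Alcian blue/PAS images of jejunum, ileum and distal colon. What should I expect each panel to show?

My first thought is missing Paneth granules with normal goblet cells, but that only follows the driver's label. In this cross, the loss spreads with age to every small intestinal secretory lineage, and I should plan for that from about five months. So I expect goblet cell loss in mutant jejunum and ileum relative to littermates, with colonic goblet cells preserved.

I'll add lysozyme, enteroendocrine and tuft stains on the same blocks. Unless the other lineages prove intact, I'll frame the chapter around small intestinal secretory cell loss.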